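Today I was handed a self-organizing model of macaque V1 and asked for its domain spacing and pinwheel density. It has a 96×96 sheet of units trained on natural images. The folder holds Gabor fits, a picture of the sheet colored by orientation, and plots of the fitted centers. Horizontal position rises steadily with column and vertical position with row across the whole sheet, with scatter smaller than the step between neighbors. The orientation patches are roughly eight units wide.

Can I treat this sheet as a piece of cortex? That goes wrong when a model is only locally retinotopic, as topographic ICA is. Widely separated groups of units then look at the same image location with different orientations, and domains on the grid dissolve when each unit is drawn at its receptive-field center. With such a model, I would have to test for clustering in visual space before measuring anything.

Here the center plots already settle the matter. Position follows row and column everywhere, and the scatter is far smaller than a patch. Redrawing the units in image coordinates would give me nearly the same picture at another scale. The grid map is appropriate, so I will use it.

I will form z = exp(2iθ) from each unit's orientation θ, subtract its mean, and take the domain spacing Λ as the wavelength at the peak of the radially averaged power spectrum. Next I will locate pinwheels as points around which orientation turns through ±180°. Multiplying their count by Λ² and dividing by the analyzed area gives the density to compare with macaque maps.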